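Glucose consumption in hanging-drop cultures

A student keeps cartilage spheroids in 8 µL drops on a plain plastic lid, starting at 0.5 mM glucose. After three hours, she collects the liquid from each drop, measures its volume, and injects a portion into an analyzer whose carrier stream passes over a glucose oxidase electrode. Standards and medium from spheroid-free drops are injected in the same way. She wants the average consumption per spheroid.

The ordinary standard curve is appropriate. An oxidase electrode can overread when it sits in a tiny, motionless volume where its hydrogen peroxide product accumulates. Here the cultures never touch the enzyme during incubation, and the carrier stream rinses the detector, so no kinetic correction is needed.

Convert each peak to concentration and multiply by the collected volume, which accounts for evaporation. Subtract this amount from the amount in a spheroid-free drop, then divide by three hours. The result is that spheroid's mean consumption rate over the incubation.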